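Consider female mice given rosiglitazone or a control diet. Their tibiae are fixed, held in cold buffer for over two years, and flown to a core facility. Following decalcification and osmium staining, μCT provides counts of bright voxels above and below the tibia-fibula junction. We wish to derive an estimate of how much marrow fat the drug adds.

A hasty difference of group means could make an effective drug look inactive, because voxels record only the fat that stayed inside.

Let P and D be true proximal and distal fat volumes. If a proximal cortical rupture releases a fraction f of P, voxel count × voxel volume yields (1 − f)P proximally, D distally, and P + D − fP overall.

The distal reading contains no f, so it cannot certify the specimen. Dividing by cavity volume preserves the bias, since the emptied space is still counted. Averaging gives:

Measured total effect = true effect − mean(fP) in treated mice + mean(fP) in controls.

Losses can therefore cancel or manufacture an effect. With no established estimate of f, we need bones where it is zero.

Accordingly, classify cross-sections blind, before contouring, by whether the wall has split and released marrow. Calculate proximal and total effects from intact bones. A group without any provides only lower bounds.

Support for this model is limited, so test it within each diet: ruptured bones should read lower proximally and overall, but similarly distally.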